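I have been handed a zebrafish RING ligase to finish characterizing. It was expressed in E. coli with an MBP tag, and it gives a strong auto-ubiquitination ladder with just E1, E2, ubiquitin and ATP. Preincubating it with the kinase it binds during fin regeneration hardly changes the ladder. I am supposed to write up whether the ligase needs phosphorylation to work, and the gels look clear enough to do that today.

Writing "phosphorylation-independent" would assume that my ligase carries no phosphate. E. coli can apparently phosphorylate Ser/Thr sites enough to activate a protein, even one without a kinase domain. Nobody knows how often, so I should check mine. I will compare as-purified, mock-treated, lambda phosphatase-treated and rephosphorylated ligase, removing the phosphatase before adding kinase and ATP. For each, I will measure phospho-signal divided by tag signal, and activity at equal protein amounts. If both fall and then return, phosphorylation probably promotes activity. I can call it dispensable here only if activity survives verified dephosphorylation.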